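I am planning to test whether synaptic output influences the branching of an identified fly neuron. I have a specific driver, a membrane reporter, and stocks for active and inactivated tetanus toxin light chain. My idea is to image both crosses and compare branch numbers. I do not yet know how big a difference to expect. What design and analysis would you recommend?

Since the effect could be subtle, set up three crosses on a common background: reporter alone, reporter with inactivated IMPTNT-V, and reporter with active TNT-G. Use the same driver throughout. The inactivated line may be weakly active and can move branch counts a little, so a tie between your two planned groups could mean that both changed. Support for this is sparse, and the third cross tests it in your cell. Sacrifice imaging regions before either control.

Tally dendrites and presynaptic terminals separately, and check that labeling is comparably bright. With the three means called R, I and T, respectively, calculate confidence intervals for T − R, I − R and T − I.

Trust the inactivated line as neutral only if I − R is confined to trivial values. If I lies partway toward T, then T − I may miss some of the total change, T − R. If both move equally, you cannot yet separate residual activity from nonspecific effects.

Finally, repeat with Kir2.1 before ascribing anything to silencing, because the toxin might hamper growth directly.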